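Anyone profiling microRNAs would suppose that the most abundant one is the hardest to miss. Yet one early counting panel can fail to register miR-124 in induced neurons that are full of it. The cause is unknown, and the remaining counts give a perfectly plausible table. What carries over to other fields is that a method can be blind to particular sequences while its output looks whole.

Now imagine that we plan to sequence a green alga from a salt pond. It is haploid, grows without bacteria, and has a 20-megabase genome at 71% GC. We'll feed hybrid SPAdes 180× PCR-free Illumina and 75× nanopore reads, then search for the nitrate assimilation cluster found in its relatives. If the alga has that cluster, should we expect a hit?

Notice that our search sees only what survives an earlier round of selection. When survival depends on sequence, a huge total can conceal almost nothing from particular members. You might object that we have two technologies, whereas the microRNA panel was one. But SPAdes builds its graph from the short reads and mainly uses the long ones to choose paths through it. That graph is our panel. We could get no hit, and wrongly decide that the alga has lost these genes.

In bacteria of extreme GC, such hybrids can leave out entire clusters, probably because the library underrepresents them. Some labs obtain nearly complete hybrids at up to 68% GC, and extending the warning to algae is conjecture, so we test it. Assemble the nanopore reads by themselves, polish with Illumina, and align the two assemblies base by base. Then map raw long reads to the relative's cluster. Accept absence only if those reads and the long-read assembly both support it.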